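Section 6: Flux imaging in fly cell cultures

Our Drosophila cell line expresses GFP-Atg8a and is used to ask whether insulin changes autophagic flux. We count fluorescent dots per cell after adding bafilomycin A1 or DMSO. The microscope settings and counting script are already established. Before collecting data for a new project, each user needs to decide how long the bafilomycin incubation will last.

1. Pilot several exposures, with and without insulin, in parental and autophagy-null cells sharing the reporter. Parental cells alone cannot expose drug-induced dots unrelated to autophagy.
2. Subtract mean DMSO counts from drug counts, because nulls may already contain aggregates.
3. Set the minimum where lysosomes are impaired and parental dots reliably accumulate, since flux is then detectable.
4. Set the maximum where the null starts responding, since later counts include side effects.
5. Use one time between these, even with incomplete inhibition. Confirm that the null's change is negligible there, because interpolation can mislead.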